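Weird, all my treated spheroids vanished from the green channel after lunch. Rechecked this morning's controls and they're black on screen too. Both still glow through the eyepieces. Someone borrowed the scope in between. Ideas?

Most likely the borrower left the light path set to the eyepieces, so nothing reaches the camera. Move the port selector, either a lever on the body or a software setting, to the camera position. Since both groups still glow by eye, your samples, light source and filter cube are fine.

If the screen stays black, put a control on the stage and try a live brightfield image.

- If brightfield works, suspect the green acquisition settings. Reload them from one of this morning's files, or copy the exposure, gain and illumination from its metadata. Check that the shutter opens during capture and that any emission wheel is in the right position.
- If the image looks black but pixel values rise over the spheroid, the display range has changed. Hit auto contrast.
- If brightfield gives no signal either, check that the correct camera is selected, powered and connected, then restart the camera and software.

On a confocal, check instead that it is in scan mode with the 488 nm laser and detector on. Failing all that, ask the borrower or facility manager what was changed.

Before resuming, reimage one control with this morning's settings and confirm that its intensity matches, so the two sessions remain comparable.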